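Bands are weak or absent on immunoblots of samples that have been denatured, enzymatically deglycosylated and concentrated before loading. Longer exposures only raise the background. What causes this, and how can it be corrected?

The likeliest cause is protein loss during concentration. Denatured, deglycosylated proteins are often poorly soluble and stick to spin filters, while precipitated pellets are easily lost or incompletely dissolved. The best fix is to omit that step by digesting 20 to 30 µg in about 20 µl, adding sample buffer and loading everything. If concentration is essential, precipitate with four volumes of cold acetone, dry only briefly and dissolve thoroughly in SDS sample buffer.

Aggregation is next, particularly for membrane proteins, and often leaves signal in the well. Replace boiling with 37 °C for 30 minutes, both before digestion and before loading. Proteolysis is also possible because unfolded proteins are vulnerable during incubation, so add protease inhibitors and limit digestion to one or two hours.

Alternatively, the antibody may need the glycan, or the asparagine that PNGase F converts to aspartate. That calls for an antibody against a tag or an unglycosylated region.

To distinguish these, blot equivalent fractions of starting material, denatured sample, mock digest, enzyme digest and concentrated digest, and see where the signal disappears. Loss on heating indicates aggregation, loss in the mock suggests proteolysis, and loss only at the last step confirms poor recovery. Loss only with enzyme points to the epitope or to insolubility of the deglycosylated protein, which a second antibody will help separate.

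Stain with Ponceau S before blocking to check transfer and reveal lanes distorted by concentrated salt or detergent. If transfer is good but even the starting material is faint, titrate the antibody against a positive control with fresh detection reagents. For a scarce target, enrich by immunoprecipitation first and digest the eluate in a small volume.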